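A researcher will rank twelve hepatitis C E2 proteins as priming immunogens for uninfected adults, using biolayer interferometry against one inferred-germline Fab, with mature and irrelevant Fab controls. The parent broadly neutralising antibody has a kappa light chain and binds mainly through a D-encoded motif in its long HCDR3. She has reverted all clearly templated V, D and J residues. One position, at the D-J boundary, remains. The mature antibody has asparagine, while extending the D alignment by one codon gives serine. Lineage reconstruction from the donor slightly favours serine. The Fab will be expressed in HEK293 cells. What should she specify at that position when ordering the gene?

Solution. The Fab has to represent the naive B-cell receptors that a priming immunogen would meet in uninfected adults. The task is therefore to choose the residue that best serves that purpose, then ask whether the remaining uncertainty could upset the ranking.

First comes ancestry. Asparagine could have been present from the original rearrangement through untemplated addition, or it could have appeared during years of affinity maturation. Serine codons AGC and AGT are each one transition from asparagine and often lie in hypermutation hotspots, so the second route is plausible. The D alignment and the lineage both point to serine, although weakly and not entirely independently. Yet even certain ancestry would describe just one rearrangement, and vaccine recipients generate their own.

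Would serine usually appear in theirs? That requires the extra D codon to survive trimming or be recreated, and the same position can instead be filled by added nucleotides or the start of J. Nothing stated shows which outcome prevails, so neither candidate can be assumed typical. In a loop that supplies most of the binding, an atypical residue risks selecting E2 proteins suited to a receptor few people have.

Frequency can be counted directly. Before ordering, she should take deep repertoires from several uninfected people and extract long HCDR3s matching hers from the D motif to the J end, with identical spacing and any amino acid allowed at this site. She should count independent clonotypes and check that the winner survives leaving out any one donor. That residue goes into the gene, even if it is neither serine nor asparagine and makes the Fab harder to bind.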